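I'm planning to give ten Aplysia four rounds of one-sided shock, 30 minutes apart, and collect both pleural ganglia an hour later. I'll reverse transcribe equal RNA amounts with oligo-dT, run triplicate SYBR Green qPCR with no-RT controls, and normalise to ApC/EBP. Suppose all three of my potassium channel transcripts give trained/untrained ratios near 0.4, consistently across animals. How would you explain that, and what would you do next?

Three different channels all falling to 0.4 makes me look at what they share, which is the denominator. Pairing ganglia cancels differences between animals, but normalisation only works if the reference is the same on both sides. ApC/EBP is an immediate early gene induced by serotonin and sensitisation training, and an hour after the last shock I'd expect it to be elevated on the trained side. A 2.5-fold rise, only about 1.3 cycles, would turn unchanged channels into ratios of 0.4. That is entirely plausible, and neither triplicates nor no-RT controls would flag it.

Could a replacement such as histone H4 respond to training too? I'd check, but it isn't a known strong responder, so a comparable shift seems unlikely.

My reading is that ApC/EBP was induced and the channels probably changed little. Since RNA input was equal, I'd first compare raw Cq values within each animal, expecting ApC/EBP about 1.3 cycles earlier on the trained side and the channels nearly level. Then I'd rerun the same cDNA against histone H4 and another reference such as GAPDH, confirm their stability, and keep ApC/EBP as a positive control for training. I'd only claim channel downregulation if it survived that.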